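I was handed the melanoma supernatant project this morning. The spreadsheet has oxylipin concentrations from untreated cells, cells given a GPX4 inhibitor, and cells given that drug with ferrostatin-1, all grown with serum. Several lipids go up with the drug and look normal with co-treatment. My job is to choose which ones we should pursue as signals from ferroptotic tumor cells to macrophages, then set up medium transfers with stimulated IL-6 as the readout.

First I need a rerun that includes ferrostatin-1 by itself. It can depress prostaglandin output in healthy cells, so those normal-looking values might sit well above their proper baseline. I don't know whether our line behaves that way, and my whole shortlist depends on it.

For each lipid I'll work out induced over untreated, and co-treated over ferrostatin alone, checking that the denominators are quantifiable. I'll test the interaction in a two-way ANOVA on the logs. A candidate advances if its second ratio is around one and clearly below its first. Matching ratios go on an undecided list.

I also want medium incubated in empty wells. A lipid that beats untreated cultures but not those wells may just be serum material that nobody is consuming anymore, so I won't call it a released signal.

All five media should then go onto macrophages. Ferrostatin-only medium can itself enhance stimulated IL-6, which I could otherwise mistake for the removal of a suppressive ferroptotic signal. I'll therefore judge co-treated medium against it there too.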